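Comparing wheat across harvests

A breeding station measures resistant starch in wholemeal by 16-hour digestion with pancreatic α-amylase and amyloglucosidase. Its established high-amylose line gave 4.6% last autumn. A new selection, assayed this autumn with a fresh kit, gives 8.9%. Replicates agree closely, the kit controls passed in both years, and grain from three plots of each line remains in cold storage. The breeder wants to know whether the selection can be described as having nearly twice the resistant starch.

These figures do not yet establish which line is higher. Two lots of pancreatic α-amylase with the same labelled activity can give results about twofold apart on one wholemeal. Kit controls may scarcely respond, and replicates share the same enzyme, so neither exposes the shift. Because its size varies between flours, it need not cancel even in a ratio measured within one run.

A sound comparison proceeds as follows.

1. Record the lot number on the enzyme bottle and reserve enough for the whole job. Treat results from unidentified lots as not directly comparable.
2. Mill the retained grain identically. Assay at least three biological replicates per line together, expressing results on dry weight.
3. Include stored normal and high-amylose reference wholemeals in every run, beside the kit controls.
4. Repeat the comparison with a second lot. If the ratios disagree, present both and claim only what both support. This step decides whether "nearly twice" is defensible.

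Before any future change of lot, assay identical flours with both over several runs, holding other reagents constant. For each flour and run, calculate d = ln(new result / old result). The lot factor is exp(mean d), with confidence limits exp(mean d ± t × s/√n), where s is the standard deviation of d, n is the number of runs, and t has n − 1 degrees of freedom. A common correction is justified only if factors agree across flours. If they differ, or the old lot is exhausted, reassay retained samples together.

To investigate a discrepancy, test starch purified from the same grain with both lots. Agreement for starch alone implicates the flour matrix, although the starch value cannot replace the flour value.

Evidence for this effect is narrow. Its frequency, upper limit and mechanism are unknown, as is which lot is accurate. Large contrasts, such as high-amylose against normal wheat, are more likely to keep their direction.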